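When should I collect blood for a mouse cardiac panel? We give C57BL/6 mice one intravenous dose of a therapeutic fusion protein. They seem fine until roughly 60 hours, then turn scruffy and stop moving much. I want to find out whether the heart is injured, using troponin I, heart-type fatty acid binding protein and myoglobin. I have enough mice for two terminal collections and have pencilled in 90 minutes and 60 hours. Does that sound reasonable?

Best answer: I would move both collections, to about 24 and 48 hours. If you can stretch to another, take it at 6–8 hours.

Damage may need several hours to start, which makes 90 minutes a poor bet. Leakage can then keep markers high for a day or more in mice that look perfectly fit, and taper off before they get scruffy. Your schedule could give you two normal panels from injured hearts.

How long the rise lasts is unsettled. Depending on the lab, troponin can be back at baseline after 36 hours or plainly elevated at 48. If mice become available, check your own protein at roughly 2, 6, 12, 24, 36, 48 and 72 hours, as humane endpoints allow.

Give each collection its own vehicle group, bled the same way, and avoid cardiac puncture if you can. Look for agreement across the panel, but trust troponin most, as the other two also leak from skeletal muscle. Don't treat ordinary histology or an echocardiogram as a safety net, because either can be normal while troponin is high. Save some ventricle in glutaraldehyde for electron microscopy.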